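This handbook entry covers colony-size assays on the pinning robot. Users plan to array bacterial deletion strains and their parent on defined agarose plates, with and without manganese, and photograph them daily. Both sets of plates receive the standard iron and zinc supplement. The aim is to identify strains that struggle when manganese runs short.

Include iron-free plates before scoring any strain as unaffected.

1. Omit manganese, iron and zinc together. In liquid culture, 1 µM iron reverses the defect of manganese-sensitive Staphylococcus aureus ΔrsaC, and colonies of other strains might respond similarly. Iron may replace manganese in enzymes, or the defect may require both shortages.
2. Restore each metal separately at 1 µM, pinning the parent alongside, to see which rescues.
3. Compare with the standard dropout plates to detect hidden defects.
4. Send every manganese-rescued strain for independent specificity testing, including those that iron also rescues.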